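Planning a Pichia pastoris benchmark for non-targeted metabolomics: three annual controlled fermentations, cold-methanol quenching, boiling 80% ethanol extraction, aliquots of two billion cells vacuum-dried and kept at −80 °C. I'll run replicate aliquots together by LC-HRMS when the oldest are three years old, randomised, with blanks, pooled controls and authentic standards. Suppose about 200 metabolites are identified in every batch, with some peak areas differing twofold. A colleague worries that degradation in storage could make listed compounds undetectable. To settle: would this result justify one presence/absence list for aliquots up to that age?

Cold quenching arrests metabolism, boiling ethanol denatures most enzymes, and drying removes most of the water needed for hydrolysis. At −80 °C the remaining chemistry is very slow, although sensitive compounds such as thiols and reduced cofactors can still suffer some loss. A presence/absence list asks only that each compound remains identifiable above the blank, which is far less demanding than keeping its concentration constant.

Could storage make a listed compound undetectable? It would have to fall below the detection limit within three years. But the oldest aliquots will have been stored for that long when measured, and the supposed result is that these 200 or so compounds are found in them too. The experiment therefore tests the worry directly. Anything that had disappeared would not be on the shared list. Standards support the identities, blanks exclude background and carryover, and a single randomised run keeps instrument drift from masquerading as an age effect.

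The twofold differences could come from fermentation, extraction or storage, and this design cannot separate them because each age is a different batch. That would matter for assigning reference concentrations, but a peak that is half as large and still clearly identified counts as present.

Decision: yes, this result would justify one list of the roughly 200 shared metabolites for aliquots prepared this way, kept dry at −80 °C for up to three years and analysed by this method.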